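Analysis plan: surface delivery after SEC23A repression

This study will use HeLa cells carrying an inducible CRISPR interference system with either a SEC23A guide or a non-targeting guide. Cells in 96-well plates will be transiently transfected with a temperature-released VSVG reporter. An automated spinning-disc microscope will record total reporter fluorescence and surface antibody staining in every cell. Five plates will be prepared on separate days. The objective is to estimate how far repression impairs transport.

Results will be reported separately by expression level, because SEC23B probably covers light loads, and pooling or excluding bright cells would understate the defect. All healthy, reporter-positive cells will be retained. On each plate, the control's 40th and 80th percentiles of total fluorescence will define three classes for both guides. Transport will be surface divided by total signal, both background-corrected. Each class will yield R, the repressed median over the control median. The primary test will compare log R in high expressers with zero across plates. Because these boundaries are provisional, we will also check neighbouring cutoffs.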